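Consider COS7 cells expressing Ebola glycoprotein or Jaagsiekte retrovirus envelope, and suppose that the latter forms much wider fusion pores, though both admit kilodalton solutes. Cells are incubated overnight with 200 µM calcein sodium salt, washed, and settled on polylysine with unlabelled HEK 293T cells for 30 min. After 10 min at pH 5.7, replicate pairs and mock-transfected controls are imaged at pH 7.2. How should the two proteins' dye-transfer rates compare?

The step I would look at hardest is the loading. Dye-transfer assays rely on dye being free in the cytosol, which is normally achieved with calcein AM, an ester that crosses membranes and is then trapped by hydrolysis. Your sodium salt is highly charged and essentially membrane-impermeant. Overnight, COS7 cells will take it up by pinocytosis into endosomes and lysosomes. They may look well labelled, but the signal will be punctate, and that dye cannot diffuse through a pore joining two cytoplasms. Substantial leakage into the cytosol would be needed to rescue the assay, and ten minutes at pH 5.7 is unlikely to cause it.

Pore width would otherwise matter. Calcein is only about 620 Da and should pass through both pores, but faster through the wider one. Very rapid equilibration could hide that difference if you image late, though this is secondary to having no mobile dye.

As written, I expect little or no transfer with either protein, with both close to mock, even if fusion occurs. Load briefly with calcein AM at roughly 1 to 2 µM, confirm diffuse cytoplasmic fluorescence, and record a time course from the acid pulse onward. Among pairs that fuse, the Jaagsiekte envelope should then give faster transfer.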